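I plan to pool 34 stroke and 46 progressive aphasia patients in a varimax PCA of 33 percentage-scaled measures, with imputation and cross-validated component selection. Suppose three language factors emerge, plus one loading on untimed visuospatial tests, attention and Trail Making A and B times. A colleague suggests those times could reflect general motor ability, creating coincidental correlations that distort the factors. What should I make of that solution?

The telling detail is that the fourth factor includes untimed visuospatial tests. Trail Making does require a quick hand, and hemiparesis can slow stroke patients, but slow movement alone would not lower accuracy on tests with no time limit. If motor ability were creating the factor, you would expect it to be dominated by the two times, with little contribution from the untimed measures. Instead, they join visuospatial and attention scores, as expected for tasks that demand visual search, sequencing and switching.

The times are also only two of 33 measures. Motor variation may add some noise or correlation specific to that pair, but it has little leverage to reorganise three language factors defined by many other tests.

I would read the solution as three language dimensions plus a nonverbal visuospatial and executive dimension, and keep both times in. Check their scoring direction when interpreting the loadings, since longer times mean worse performance. If your colleague wants a demonstration, rerunning without them is quick, and I would expect essentially the same four factors.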